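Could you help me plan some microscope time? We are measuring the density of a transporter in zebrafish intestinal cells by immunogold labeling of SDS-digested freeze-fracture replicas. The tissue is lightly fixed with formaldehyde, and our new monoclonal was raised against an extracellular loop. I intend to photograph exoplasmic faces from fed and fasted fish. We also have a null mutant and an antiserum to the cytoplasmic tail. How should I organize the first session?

Photograph both fracture faces before deciding which to count. An immunogen can predict the wrong one: the Kv4.2 antibody K57/1, raised against an extracellular loop, labels the protoplasmic face in fixed rodent brain. That isolated example may not extend to your monoclonal, but imaging only exoplasmic faces could miss nearly everything.

Process wild-type and null replicas identically, run the tail antiserum alongside, and cross-check the side in permeabilized sections. Accept protoplasmic labeling if it matches the antiserum and disappears in the mutant. Then compare fed and fasted fish on whichever face proved specific.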